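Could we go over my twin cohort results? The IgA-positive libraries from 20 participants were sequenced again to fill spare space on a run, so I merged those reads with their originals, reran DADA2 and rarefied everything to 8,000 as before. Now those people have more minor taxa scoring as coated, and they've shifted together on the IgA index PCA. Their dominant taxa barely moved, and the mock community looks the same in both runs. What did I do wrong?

Most likely, the problem is that those 20 positive libraries gained depth while their negative partners didn't, which can shift the index even after rarefying. The mechanism isn't settled, but by default DADA2 denoises each sample separately and won't call a variant from a single read, so deeper libraries can keep rare taxa that shallower ones lose. Rarefying afterwards can't restore those losses. Minor taxa would then look coated, while dominant taxa and a mock with few rare members barely change.

To check, calculate log2(IgA+ reads / IgA- reads) for everyone from the counts before rarefying, and colour the PCA by it. Then subsample the merged FASTQs to each library's original read count and rerun the pipeline. If the 20 move back on the PCA, depth was responsible. I'd also expect many of the newly coated taxa to have zeros in the matching negative fraction.

If the shift remains, process the new reads alone at that same depth. If they look normal, suspect the single error model fitted across two runs, and learn errors separately for each. If they still shift, see whether the extra taxa are abundant in other libraries on the second run, which would suggest index misassignment, although your unchanged mock makes that less likely.

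For the final analysis, I'd simply use the original reads for everyone, which avoids all three problems. Check that the original positive and negative fractions had similar depths too. If they didn't, subsample all libraries to a common depth after quality filtering but before denoising, leaving enough margin to rarefy to 8,000 after merging pairs and removing chimeras. In case an effect remains, test the original depth ratio by PERMANOVA and include it as a covariate, reporting adjusted and unadjusted results. The extra reads still make useful technical replicates. Pseudo-pooling can improve rare variant detection, but won't reliably remove a depth imbalance.

Before calculating the index, set an abundance floor, perhaps 10 to 20 reads across the two fractions, and check that your conclusions survive a different pseudocount, such as half a read, since tiny ones exaggerate zeros. Also redo any twin concordance estimates made from the merged data, since resequencing both twins could inflate their similarity and resequencing only one could reduce it.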